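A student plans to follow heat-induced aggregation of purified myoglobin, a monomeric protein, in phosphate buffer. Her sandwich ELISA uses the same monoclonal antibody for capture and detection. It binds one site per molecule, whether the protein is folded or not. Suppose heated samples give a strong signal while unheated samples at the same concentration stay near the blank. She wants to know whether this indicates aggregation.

1. What would a hasty rejection of her result get wrong?

It would import a problem from plasma assays of oligomeric proteins such as p53, where same-antibody pairs can make controls read nearly as high as patients.

2. Could that problem arise here?

No. Purified monomeric myoglobin in buffer supplies neither suspected cause: native oligomers or plasma antibodies that bridge reagents.

3. What should she conclude?

A monomer's single site cannot hold both antibodies, so signal requires joined molecules. She should conclude that heating produced aggregates and keep her assay.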